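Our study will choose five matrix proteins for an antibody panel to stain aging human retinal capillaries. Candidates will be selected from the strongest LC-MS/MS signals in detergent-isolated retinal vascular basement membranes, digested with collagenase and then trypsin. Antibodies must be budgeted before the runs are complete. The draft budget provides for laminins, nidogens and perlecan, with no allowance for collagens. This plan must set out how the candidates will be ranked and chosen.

The usual shortcut is to write off collagen IV once collagenase appears in a protocol, and it underpredicts the signal. In these membranes, collagen IV remains a leading component when the whole digest is analyzed. Its chains together supply roughly an eighth to a fifth of matrix peak area, although another protein may rank first.

We will therefore carry all the collagenase-treated material through reduction, alkylation and trypsin digestion. Discarding the supernatant would remove released collagen IV and distort the shortlist. After confirming complete dissolution, we will desalt, inject in triplicate and search with trypsin specificity.

For ranking, we will sum the chains of each protein and divide by total matrix peak area, omitting the variable cellular signal. Pilot replicates will establish the collagen IV share and chain ratio in our hands. The ranking will describe signal only, since it may understate collagen content.

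We will add a collagen IV antibody to the budget now and confirm the five targets after the pilot.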